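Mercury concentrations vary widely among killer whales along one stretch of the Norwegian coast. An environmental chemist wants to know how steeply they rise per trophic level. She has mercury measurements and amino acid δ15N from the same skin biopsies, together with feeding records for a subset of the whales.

Her slope depends on the trophic scale, which the usual glutamic acid equation compresses by assuming excessive enrichment.

In algae, proline exceeds phenylalanine by approximately 3.1‰. Each transfer adds around 4.5‰, so subtracting the offset and dividing counts the transfers. Adding one gives **TP = 1 + (Pro − Phe − 3.1)/4.5**.

Though reasonable for Norwegian killer whale skin, this has mixed support elsewhere and sometimes misranks species. She should verify it against her known feeders before regressing log mercury on TP, staying within this population and tissue. The slope remains approximate. Finer dietary distinctions call for clustering several amino acids, since threonine is unreliable.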